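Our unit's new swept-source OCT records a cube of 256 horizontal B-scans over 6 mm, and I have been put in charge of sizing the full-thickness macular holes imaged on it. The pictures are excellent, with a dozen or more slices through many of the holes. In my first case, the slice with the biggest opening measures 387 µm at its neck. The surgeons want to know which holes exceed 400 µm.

All 256 slices run in the same direction. Such tight spacing means I will hardly miss the center of a hole, but I can still miss its long axis, which is oblique or vertical roughly three quarters of the time. Since the minimum linear diameter is the neck in the widest meridian, 387 µm is approximately a floor.

I shouldn't simply add the 45 to 50 µm used for sparse rasters. Some of that covers missed centers, so my shortfall is probably smaller, and the figure is not established across devices. For now I will report "387 µm, dense horizontal cube, possibly over 400 µm."

To settle it, I will request about 24 radial lines centered manually on the hole, repeating any decentered acquisition. Viewing at 1:1 µm, I will select the widest section and measure its narrowest gap parallel to the pigment epithelium, ignoring any operculum.

If we run both patterns on upcoming patients, the mean radial-minus-horizontal difference will give me this machine's offset, and plotting the differences against size will show whether one number is enough.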